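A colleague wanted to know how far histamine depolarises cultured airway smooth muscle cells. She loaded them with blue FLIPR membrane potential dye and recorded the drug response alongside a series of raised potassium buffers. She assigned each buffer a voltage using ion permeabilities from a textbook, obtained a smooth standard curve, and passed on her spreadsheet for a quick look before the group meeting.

The voltage axis needs another look. Borrowed permeabilities in the Goldman-Hodgkin-Katz equation can overstate Na⁺ and Cl⁻ contributions, shrinking every calculated response while leaving the curve smooth.

She should subtract background and regress ln(F/F0) on ln(K/Kr), where F0 and Kr are baseline fluorescence and K⁺. The fit should have an intercept and include only steps above 10 mM. Its slope estimates |z|, the magnitude of the dye's apparent charge, which should be near 0.7. At 22°C, her histamine response is then ΔV = (25.4 mV/|z|) × ln(F/F0).

This Nernst calibration can come within about 10% of voltage clamp, but only where K⁺ dominates the potential. That is not assured even in HEK cells, and evidence in other types is thin, so approval depends on her slope. At 1 or more, she is probably underestimating the response. Well below 0.6, her muscle cells may be depolarising less than Nernst predicts, inflating the answer twofold or more. She would then need to verify the calibration by patch clamp before quoting millivolts.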